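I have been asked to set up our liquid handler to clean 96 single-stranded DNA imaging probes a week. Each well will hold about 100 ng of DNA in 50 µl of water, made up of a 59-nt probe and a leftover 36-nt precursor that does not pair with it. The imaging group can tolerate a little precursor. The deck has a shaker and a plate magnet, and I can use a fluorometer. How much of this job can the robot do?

Most people would try the standard SPRI bead program first, then fall back on denaturing PAGE because ordinary bead conditions don't resolve anything under 100 nt. That would leave me cutting 96 bands by hand.

The setting I need to control is isopropanol. With PEG fixed at 7.5%, shorter strands need more of it to bind. Half of a 58-mer is recovered at about 39%, while a 37-mer needs about 48%. My strands are close to those lengths, so I'll start between them, at 41%, expecting to keep roughly four fifths of the probe and a tenth of the precursor.

Those figures apply to SPRIselect beads and DNA in water at my input. I can't assume they carry over exactly to another brand, so I'll order that one and do a pilot on the deck.

First, I'll put probe and precursor in separate wells, each at 100 ng in 50 µl, and save some of each input.

Second, I'll add bead suspension containing 20% PEG, followed by pure isopropanol. For 41%, that means 87 µl and 95 µl. I'll bracket it with 38% (77 µl and 78 µl) and 44% (101 µl and 119 µl). These volumes call for deep wells. Since a few percentage points matter so much, I must also check that the tips don't drip isopropanol.

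Third, I'll have the robot mix, allow binding, collect the beads, remove the liquid, wash and elute in water.

Fourth, I'll measure the mass in each eluate by fluorometry and divide by its input. Lost probe means I should raise the isopropanol, and retained precursor means I should lower it. Better recovery will cost me some purity.

If one setting meets the imaging group's tolerance, I'll program it for the whole plate and leave gels out of the workflow.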